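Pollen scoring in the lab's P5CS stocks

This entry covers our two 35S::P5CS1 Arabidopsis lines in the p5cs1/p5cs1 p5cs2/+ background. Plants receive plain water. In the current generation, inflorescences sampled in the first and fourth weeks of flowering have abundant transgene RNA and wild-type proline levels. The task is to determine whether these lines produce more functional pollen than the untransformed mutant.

Most people would keep the plants unstressed and compare pollen directly, and that is right here. Twice-weekly watering with 100 mM NaCl is for lines whose 35S-driven P5CS expression and proline fall at flowering. These inflorescences retain both.

1. Keep transgenics, untransformed mutant and wild type together on plain water, so that genotype is the only planned difference.
2. Collect at least three inflorescence samples per genotype when scoring, to pair each pollen result with a proline value. Add stage 9–10 anthers and pollen if possible, because whole flowers can conceal local shortages.
3. Count aberrant grains on coded slides to prevent bias. Expect nearly half to be abnormal in the mutant and almost none after full rescue.
4. Pollinate emasculated wild-type flowers and genotype the offspring, because shape does not establish fertility. Complete rescue raises p5cs2 transmission from almost zero to half.
5. Include a pollen-specific driver to show that rescue is detectable, and a tapetum driver before ruling out supply from all neighboring tissues.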